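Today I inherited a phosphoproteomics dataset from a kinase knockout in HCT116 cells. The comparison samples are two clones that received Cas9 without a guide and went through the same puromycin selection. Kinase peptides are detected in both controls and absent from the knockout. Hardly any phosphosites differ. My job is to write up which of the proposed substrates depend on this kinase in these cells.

A knockout comparison measures only the effect of losing however much protein the control had. Selected clones can carry far less than their parent line, and detecting peptides does not establish a normal amount. If these controls retain a tenth, I would see a tenth of a linear effect, and sites needing abundant kinase might not move at all. Both controls could share that deficit.

So my first request is for parental lysate, grown alongside the clones. I will quantify the kinase in every clone against a dilution series of that lysate on one blot, correcting for loading. I cannot guess the answer, since nobody knows how often controls run low.

Then I will compare the knockout with parental cells and any controls that match them, normalizing each phosphosite to its protein and checking several accepted substrates. Graded re-expression up to the parental level will test dosage, while acute depletion will address adaptation.

For now, my draft can say that most sites did not differ between these clones and that dependence at normal kinase levels remains open.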